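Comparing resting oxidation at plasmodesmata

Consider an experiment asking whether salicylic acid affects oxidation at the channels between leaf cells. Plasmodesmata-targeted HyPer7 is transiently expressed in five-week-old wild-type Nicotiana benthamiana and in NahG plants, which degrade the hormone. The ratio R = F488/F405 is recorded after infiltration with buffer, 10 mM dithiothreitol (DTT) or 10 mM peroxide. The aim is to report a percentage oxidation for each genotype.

Scaling each genotype to its own DTT reading could make NahG plants look falsely reduced. In salicylic-acid-depleted tissue, DTT can oxidise HyPer7, inflating the supposed minimum. Evidence is limited, so compare DTT with buffer in both genotypes at three minutes. Wherever the ratio fails to fall, take Rmin from co-expressed, plasmodesmata-targeted ascorbate peroxidase without DTT, verified against an enzyme-free control. Calculate 100 × (R − Rmin)/(Rmax − Rmin), using saturating peroxide without the enzyme for Rmax. Lacking a valid minimum, use wild-type endpoints throughout if maxima are similar, and label the scale wild-type-referenced.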